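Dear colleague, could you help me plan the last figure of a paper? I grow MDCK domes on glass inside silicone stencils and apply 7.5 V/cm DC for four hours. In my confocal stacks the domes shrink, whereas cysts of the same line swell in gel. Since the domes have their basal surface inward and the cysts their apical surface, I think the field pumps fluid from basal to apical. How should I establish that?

Most people would first add replicates, but those would repeat the same bias. The field makes the monolayer migrate, probably damaging dome rims and letting fluid escape. With migration stalled, expect your domes to swell too. Tracking alone would only expose the problem, so here is my plan.

First, find the dose of the PI3K inhibitor LY294002 that stops flat sheets at 7.5 V/cm. Try 25 µM, bearing in mind that 50 µM can send them backward. Remove your stencils, which can absorb it, pretreat for an hour, and keep it in the perfusate.

Next, cross field or sham with drug or vehicle. Record one baseline hour, four stimulated hours and three recovery hours, taking 1 µm slices every ten minutes.

Above all, infer transport only from domes with stationary surroundings. Choose that cutoff from sham motion without seeing volumes, and list moving domes separately. Compare baseline-normalized volumes with drug-treated shams.

Inflation would contradict your basal-to-apical model. Filling regardless of polarity remains provisional, though, because domes and cysts also differ in geometry.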